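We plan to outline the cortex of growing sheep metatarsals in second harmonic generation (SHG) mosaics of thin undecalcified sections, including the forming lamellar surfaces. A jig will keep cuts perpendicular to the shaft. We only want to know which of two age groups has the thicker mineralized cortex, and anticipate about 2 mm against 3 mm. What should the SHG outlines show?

Oblique cuts would inflate thickness, but your jig takes care of that. You are also finding the edge of mineral with a signal from collagen, and such a substitute overshoots wherever its source extends farther than the target. On forming surfaces, deep osteoid can be even brighter than mature bone despite its few fibrils, possibly because mineral attenuates SHG. Locating the mineralization front precisely therefore takes a mineral map of the same section.

To change a conclusion, however, that band must be comparable to the difference being sought. It is roughly 8 µm wide, so even with one on each surface it adds about 16 µm, against your anticipated 1,000 µm.

If the groups differ as you anticipate, the outlines should show it clearly. Trace the SHG edges as planned, measure at matching positions on the shaft, and compare the groups using one mean per animal.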